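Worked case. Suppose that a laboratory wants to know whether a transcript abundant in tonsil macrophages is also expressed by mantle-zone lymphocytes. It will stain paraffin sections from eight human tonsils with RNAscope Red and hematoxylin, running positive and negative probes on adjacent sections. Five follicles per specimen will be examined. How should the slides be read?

Begin by asking whether a positive would be equally visible in each population. Sparse colour is readily lost beside dense stain, whereas plentiful colour in an open space is hard to miss. Such unequal visibility makes a distribution seem narrower than it is.

Macrophages have ample pale cytoplasm. Mantle-zone lymphocytes have thin rims around dark nuclei that almost touch. Brightfield could therefore support a false verdict of "macrophages only". This masking occurs in mouse marrow, and in tonsil it is a reasonable suspicion to be tested.

The test uses the fluorescence of the red precipitate itself. Before any lymphocyte is scored negative, capture each field both in brightfield and through a TRITC/Cy3 filter. Choose an exposure long enough for weak dots, adding a shorter one if macrophages saturate, and apply the same settings to the negative probe to set a threshold. Overlay the pair, leaving dots on shared borders unassigned. If masking is occurring, some apparently empty lymphocytes should now show dots. Reserve "not detected" for those that remain below threshold in fluorescence, in specimens whose positive control confirms preserved RNA.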